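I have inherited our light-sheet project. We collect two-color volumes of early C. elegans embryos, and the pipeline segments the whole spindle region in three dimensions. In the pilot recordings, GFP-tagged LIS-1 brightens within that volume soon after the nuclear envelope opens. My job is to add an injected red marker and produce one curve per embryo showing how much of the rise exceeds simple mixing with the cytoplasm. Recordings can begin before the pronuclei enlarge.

The marker will be my denominator, so its behavior matters more than any refinement of the segmentation. My reflex would be a dextran matched to the protein's size. But dextran builds up in the spindle region of these embryos after envelope breakdown, and measuring volumes will record that buildup just as faithfully as measuring planes. If it concentrates f-fold, my answer comes out f-fold too low. Large and small dextrans build up at nearly the same time, so I need different chemistry. Polyethylene glycol (PEG) does not show this accumulation.

1. I will start with nonreactive rhodamine-PEG of 20–40 kDa. That range is only an estimate, so I must confirm that intact pronuclei exclude it.
2. I will inject gonads and leave the worms for at least three hours.
3. The PEG evidence is thin and the mechanism unknown, so I will record tracer-only embryos. The spindle-to-cytoplasm ratio should climb to about one and stop. A clear excess means trying another dye or polymer.
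4. I will compare the plateau with free GFP in other embryos. GFP already enters intact nuclei, so it says nothing about entry timing.
5. In the two-color recordings, I will mask centrosomes, take the mean spindle-volume intensity S(t), and set time zero at tracer entry.
6. Each channel gets N(t) = S(t)/B, where B is its whole-embryo mean before pronuclear growth. If I miss that stage, I will use concurrent cytoplasm for both colors.
7. I will plot both curves and calculate E(t) = N_LIS-1(t)/N_PEG(t) from the PEG plateau onward.

This division is not a validated procedure, so N belongs beside E in the figure. A large gap would send me back to the tracer. If E exceeds one, I can claim more than passive mixing, but specific binding will need its own experiment.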